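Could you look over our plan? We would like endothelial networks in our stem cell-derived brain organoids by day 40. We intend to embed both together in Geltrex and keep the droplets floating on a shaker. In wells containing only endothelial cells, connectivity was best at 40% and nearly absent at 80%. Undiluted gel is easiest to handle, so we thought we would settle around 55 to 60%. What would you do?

I would raise that to 80%. Your compromise sits at or below the borderline for stability, where collection and shaking readily tear droplets apart. You also need less from the gel than your wells imply. It holds the cells for a while, then degrades and brings them onto the enlarging organoid, where they link up and grow inward.

On day 8, suspend cells at 10 million per mL and combine 5 µL with 20 µL of ice-cold Geltrex per organoid. Set on dimpled Parafilm for 30 minutes at 37°C, then rinse into anti-adherence-treated plates. Feed one part endothelial medium to seven parts organoid medium, plus 50 ng/mL VEGF. Allow three still days in the expansion mixture, then shake near 85 rpm in the maturation mixture, renewing it every three to four days.

The thresholds come from one laboratory, so run neighboring concentrations alongside at equal cell density. Judge them by intact droplets, CD31 networks on organoids and ingrowth in sections. Reduce the gel only if networks disappoint and softer droplets survive.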